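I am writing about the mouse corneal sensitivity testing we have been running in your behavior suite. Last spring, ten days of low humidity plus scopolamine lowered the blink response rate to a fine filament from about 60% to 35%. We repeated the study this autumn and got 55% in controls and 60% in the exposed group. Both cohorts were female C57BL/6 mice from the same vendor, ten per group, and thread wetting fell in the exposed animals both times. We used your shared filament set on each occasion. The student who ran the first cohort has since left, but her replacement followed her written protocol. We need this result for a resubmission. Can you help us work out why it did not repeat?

The change of tester is my first suspect. Thread wetting shows the scopolamine worked, but lash contact or counting spontaneous blinks, which increase in dry eyes, could hide reduced sensitivity.

- Have the new student and an experienced colleague test the same coded mice on video, including approaches without contact. Retrain if they disagree. Score blinks during pressure and on release separately too. Pooling them can mask a reduced response in rats soon after lacrimal gland removal, though this may not apply to your mice.
- Check the filament on an analytical balance and replace it if bent or off force, though similar control rates make drift less likely.
- Compare humidity logs, fluorescein staining and time since scopolamine. Milder surface damage can leave sensitivity normal or raised.

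Spring may also have overestimated the effect, so compare confidence intervals. Then run one blinded cohort, powered for a smaller difference, with baseline, day 5 and day 10 readings. Collect corneas for nerve staining as independent evidence, and report all three cohorts.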